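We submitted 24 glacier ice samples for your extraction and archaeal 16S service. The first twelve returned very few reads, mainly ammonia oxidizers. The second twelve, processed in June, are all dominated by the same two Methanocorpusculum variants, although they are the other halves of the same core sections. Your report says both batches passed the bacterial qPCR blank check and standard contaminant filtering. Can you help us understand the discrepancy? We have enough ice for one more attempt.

The likeliest explanation is contamination during our June processing, so please set those results aside and keep the remaining ice frozen. Methanocorpusculum is typical of animal guts and digesters, and two identical variants dominating only one batch suggest carryover from another project or a contaminated reagent. A sample or index mix-up is also possible.

The reported checks don't exclude this. Methanogens and other archaea can turn up in extraction blanks, but a bacterial qPCR can miss them entirely, and they pass standard filtering because contaminant lists mostly cover bacteria. The sparse ammonia oxidizers are more plausible, but also need confirming against blanks sequenced with the same archaeal primers.

Before using more ice, we should search neighbouring projects for those exact variants, check reagent lots and index assignments, and test any retained extracts and blanks by archaeal qPCR and sequencing with fresh reagents. If Methanocorpusculum disappears, it entered at PCR or later, and the extracts may be usable. If it persists, especially in blanks, it probably entered during ice handling or extraction.

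For the final attempt, I'd remove the outer ice, concentrate each melt on a 0.2 micron filter, and process it alongside sterile artificial ice, three extraction blanks and a dilute archaeal standard, sequencing every control with the archaeal primers. We should rehearse on controls alone first. If the existing extracts show archaea near blank levels, pooling adjacent sections offers the best chance, at the cost of depth resolution.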